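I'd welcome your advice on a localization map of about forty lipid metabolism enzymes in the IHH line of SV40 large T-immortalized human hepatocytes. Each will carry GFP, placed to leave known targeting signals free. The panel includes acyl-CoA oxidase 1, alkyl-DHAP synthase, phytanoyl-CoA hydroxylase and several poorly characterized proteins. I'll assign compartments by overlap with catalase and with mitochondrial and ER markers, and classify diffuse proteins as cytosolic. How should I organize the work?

Check that your cells have both peroxisomal import routes before assigning any locations. Catalase uses peroxisomal targeting signal 1 (PTS1). Alkyl-DHAP synthase, phytanoyl-CoA hydroxylase and peroxisomal thiolase use PTS2, whose receptor, PEX7, can be missing from IHH cells. Catalase stays punctate and β-oxidation stays normal in such cells, so you could confidently map a peroxisomal enzyme to the cytosol. The known case is a single IHH-A5 stock, which doesn't tell us how yours will behave.

1. Stain untransfected IHH and HepG2 cells for thiolase and catalase. This is the decisive step. HepG2 imports thiolase and controls for the stain, and looking at endogenous protein avoids tagging artifacts.

2. Compare the patterns. If both proteins are punctate, your stock probably lacks the defect. Diffuse thiolase beside punctate catalase indicates failed PTS2 import.

3. For confirmation, immunoblot both lines. Affected cells have no detectable PEX7 and only the unprocessed precursors of thiolase and alkyl-DHAP synthase.

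4. If you are tied to an affected stock, try transfecting PEX7 cDNA together with PTS2-GFP, and look for puncta three days later. Treat this as an attempt, because rescue in these cells has been seen but not quantified, and it may not last. Measure α-oxidation and plasmalogens before describing the cells as corrected, since metabolic recovery is unproven.

5. If you follow the map with functional work on ether lipids, measure plasmalogens in either line against control primary skin fibroblasts, regardless of staining. HepG2 can be almost without plasmalogens even though it imports thiolase.

If both markers are punctate and a PTS2-GFP control also reaches peroxisomes, make the map in IHH. If only thiolase is diffuse, make it in HepG2, including all the poorly characterized proteins, and use the fibroblasts for any ether lipid follow-up.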